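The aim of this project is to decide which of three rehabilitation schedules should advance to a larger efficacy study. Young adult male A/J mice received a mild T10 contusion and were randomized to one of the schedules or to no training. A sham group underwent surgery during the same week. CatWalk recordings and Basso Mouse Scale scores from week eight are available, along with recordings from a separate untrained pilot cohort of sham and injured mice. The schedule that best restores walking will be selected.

Schedules will be ranked on girdle support, with four-paw support as the secondary outcome. Regularity index and print position will be descriptive only. Both are abnormal in uninjured A/J mice, whose regularity is roughly half the textbook value. A measure that fails to register the injury could make every schedule appear useless.

1. Girdle support will equal 100 × time supported solely by both forepaws or solely by both hindpaws / total time analyzed. Four-paw support will use the same denominator.

2. Each plantar-stepping mouse will contribute its mean from at least three uninterrupted crossings.

3. Because the evidence favoring these outcomes is sparse, the pilot cohort will be used to confirm that they distinguish injured from sham animals before unblinding.

4. Each schedule will be compared with no training using two-sided tests corrected for multiple comparisons. Improvement will mean movement toward the concurrent sham mean, whichever direction that is.

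5. Models will be refitted with speed included, since slower walking increases multi-paw support. Any disagreement with Basso scores will be investigated before a schedule advances.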